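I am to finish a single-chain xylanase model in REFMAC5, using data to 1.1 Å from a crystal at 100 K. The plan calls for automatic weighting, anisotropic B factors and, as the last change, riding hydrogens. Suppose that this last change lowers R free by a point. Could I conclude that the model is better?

I'm adding atoms without adding parameters, which doesn't guarantee a better fit, because the calculation still changes. At worse than 3 Å, riding hydrogens usually cost REFMAC5 about half a point of R free, for no established reason. There I would omit them, keep automatic weighting, and run homologue restraints before a separate jelly-body stage.

But that finding belongs to low resolution, and my data reach 1.1 Å. At atomic resolution, hydrogen scattering contributes measurably, the parent atoms are accurately placed, and riding hydrogens are textbook practice.

So yes, the drop would mean that the model predicts unseen reflections better. I'll set MAKE HYDROGEN ALL, refine to convergence and report the result as usual.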